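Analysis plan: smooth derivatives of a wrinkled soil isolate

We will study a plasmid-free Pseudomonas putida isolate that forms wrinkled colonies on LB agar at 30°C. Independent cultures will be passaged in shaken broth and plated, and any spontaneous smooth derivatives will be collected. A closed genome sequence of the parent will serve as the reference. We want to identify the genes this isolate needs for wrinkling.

We will treat stable smooth derivatives as candidate chromosomal mutants and go directly to genome sequencing.

That reading would be premature if wrinkling depended on an introduced construct. Some pBBR1 plasmids bearing the diguanylate cyclase gene rup4959 have been described as rearranged in P. putida after electroporation, though not after conjugation. Smooth clones from that system need their plasmid checked, removed and replaced by mating before the chromosome is blamed. Our isolate has no plasmid and will receive none while variants are collected, so there is nothing to check or replace.

Each derivative will be restreaked beside the parent to confirm that smoothness is inherited. We will keep one per culture to avoid counting siblings, sequence it along with our parental stock, and call substitutions, insertions, deletions and structural changes against the reference. Differences also present in the parental stock will be excluded.

Genes altered in several independent cultures will rank highest, and we will take those straight to complementation with the parental allele.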